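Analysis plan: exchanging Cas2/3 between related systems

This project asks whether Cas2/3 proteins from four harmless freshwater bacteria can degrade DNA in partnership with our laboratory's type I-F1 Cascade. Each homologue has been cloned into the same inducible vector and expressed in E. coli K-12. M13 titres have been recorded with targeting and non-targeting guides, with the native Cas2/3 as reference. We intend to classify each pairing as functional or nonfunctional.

The customary analysis would accept any pairing that lowers plaque counts relative to the non-targeting guide. However, I-F1 Cascade can suppress M13 on its own, so even a homologue that is never recruited could pass. Changing the guide removes binding along with degradation and cannot expose the error.

1. We will first titre M13 on four strains, all with the targeting guide, expressing no Cas proteins, native Cas2/3 only, Cascade only, or both. If Cascade matches the complete system, the existing titres will support no claim about any homologue, even of weak activity. If protection requires Cas2/3, they remain usable. Because the evidence for protection by binding comes from one system in E. coli, we will repeat this check whenever the system, target or expression level changes.

2. Our primary measurement will be transformation with a multicopy plasmid carrying the PAM and a full-length, perfectly matched protospacer. Parallel aliquots will receive a non-target plasmid. Serial dilutions will be plated with inducer and selection for all plasmids, in at least three independent experiments.

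3. For each strain we will calculate interference as (non-target colonies per µg) / (target colonies per µg).

4. Classification will rest on the Cascade-only strain, which is expected to interfere appreciably. Native Cas2/3 must exceed it by clearly more than replicate variation, or the assay will be declared inconclusive. Homologues will be compared with both controls and credited only for their excess over Cascade. A nuclease-dead native enzyme will provide an additional reference.

5. Since colonies are indirect evidence, we will incubate 5 nM target plasmid with 30 nM purified Cascade and up to 1 µM Cas2/3 for one hour at 37 °C. An active pairing should nick without ATP, degrade with 2 mM ATP plus a regenerating system, and spare non-target DNA. We will screen cobalt, manganese and nickel, as magnesium may support only the ATPase.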